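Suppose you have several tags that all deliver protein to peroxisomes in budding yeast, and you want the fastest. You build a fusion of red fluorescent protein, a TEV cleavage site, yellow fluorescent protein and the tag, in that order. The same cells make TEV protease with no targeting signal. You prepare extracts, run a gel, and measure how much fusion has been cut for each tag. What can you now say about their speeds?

A cleaved molecule can have two histories. It may have been cut while waiting in the cytosol, or it may have been imported and then cut. The second is possible because peroxisomes admit folded proteins with partners attached, and TEV probably slips in holding its substrate. Direct proof of that passage is lacking, but the familiar expression for the cleaved fraction, k_cut/(k_cut + k_import), depends on ruling it out. Tags roughly tenfold apart in import before cleavage can give indistinguishable lanes.

Fortunately, the cell records which event came first. Cut first, and the red protein has lost its ticket and stays outside. Import first, and it stays inside, cut or uncut. So measure where the red is.

First, hold the reporter steady and span about a hundredfold range of protease, plus none at all. Second, take confocal images. Yellow should form dots in every sample, and red should do so when protease is absent. Dots alone say little about speed, since slow tags get there eventually. Third, select a single protease level at which you can measure both red pools. Fourth, define peroxisomes from the yellow channel, subtract background, and divide their mean red brightness by that of the cytosol to get B.

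Fifth, convert to the fraction imported before cleavage, f = Bv/(Bv + 1 − v). Here v is the fraction of the cell occupied by peroxisomes, roughly 0.0085, so a B of 20 would mean about 15%. Favor the highest f, remembering that these organelles are barely resolved and their volume shifts with growth conditions.

Finally, test the ranking independently. Tag VioE, leave VioA and VioB cytosolic, and measure prodeoxyviolacein against a matched *pex5Δ* strain at several expression levels. VioE's substrate crosses the membrane poorly, so less pigment means better sequestration. Then try your real cargo, because residues just ahead of the signal affect import.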